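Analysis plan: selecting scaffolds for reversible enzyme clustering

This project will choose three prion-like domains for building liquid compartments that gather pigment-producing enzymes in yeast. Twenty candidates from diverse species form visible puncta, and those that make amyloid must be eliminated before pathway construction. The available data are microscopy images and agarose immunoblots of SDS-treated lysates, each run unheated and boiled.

These blots arise because SDS dissolves liquid condensates, while amyloid polymers survive and smear if they can enter the gel. Certain amyloids partly endure boiling, and some remain outside the gel until boiled. Eliminating only candidates whose smears collapse could therefore leave especially stubborn amyloids on our shortlist.

We will read each pair jointly and reject any domain with a polymer smear in either lane, whatever heating does to it. Advancement requires monomer alone in both. Because boiled-only smears are poorly characterized, we will cross-check those candidates by cellular thioflavin T staining.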